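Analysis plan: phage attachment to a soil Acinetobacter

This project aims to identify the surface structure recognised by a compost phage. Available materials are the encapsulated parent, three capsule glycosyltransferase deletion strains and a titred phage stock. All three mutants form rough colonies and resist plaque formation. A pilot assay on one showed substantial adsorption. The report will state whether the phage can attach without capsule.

Binding will not be classed as capsule-independent from the pilot. Mutants that look alike can differ in retained polysaccharide, and may adsorb anything from almost no phage to most of it.

All four strains will therefore be assayed at matched densities at 10, 30 and 60 minutes, ending parent sampling before progeny release. Percent adsorbed will be 100 × (1 − free titre / time-matched cell-free titre).

Polysaccharide from about 10⁹ CFU per strain will be extracted with hot phenol and water, cleared of protein and nucleic acid, ethanol-precipitated, ultracentrifuged to remove LPS, and dialysed. We will compare size distributions by 12% SDS-PAGE with alcian blue.

The primary analysis will pair each lane with its adsorption curve. Increasing binding restricted to mutants with large polymer will point to residual polysaccharide. Binding without detectable polymer will prompt double mutants to test other receptors.

This concern rests on correlational Klebsiella evidence that varies among laboratories. We will check it here by complementation and, because the stain is not capsule-specific, with a specific depolymerase.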